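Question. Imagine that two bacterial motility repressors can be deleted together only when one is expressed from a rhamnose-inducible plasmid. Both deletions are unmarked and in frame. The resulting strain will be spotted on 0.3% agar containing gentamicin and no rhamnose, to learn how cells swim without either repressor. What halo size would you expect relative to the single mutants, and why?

Model answer. Polarity is unlikely with unmarked, in-frame deletions. The important feature is that the tested cells still contain the support used to create them. Needing support during construction does not prove a lasting need, since viable genotypes can go unrecovered for unknown reasons. Nor does switching it off guarantee zero activity.

Leaked repressor could pull the halo toward that of the single mutant retaining this repressor, suggesting too little overlap in function. Gentamicin and plasmid burden could shift the comparison either way, so the null's halo cannot be predicted from this plate.

One should first try to cure the plasmid, by daily 1:1,000 passage in rich medium without gentamicin or rhamnose. Confirm the earliest sensitive clones by PCR, and sequence them alongside the parent and intermediate. Test extra mutations by complementation and separate disruption. Reserve depletion for strains that resist curing, become very sick or need suppressors. Otherwise, measure swimming and growth beside plasmid-free wild type and single mutants, without drug or inducer.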